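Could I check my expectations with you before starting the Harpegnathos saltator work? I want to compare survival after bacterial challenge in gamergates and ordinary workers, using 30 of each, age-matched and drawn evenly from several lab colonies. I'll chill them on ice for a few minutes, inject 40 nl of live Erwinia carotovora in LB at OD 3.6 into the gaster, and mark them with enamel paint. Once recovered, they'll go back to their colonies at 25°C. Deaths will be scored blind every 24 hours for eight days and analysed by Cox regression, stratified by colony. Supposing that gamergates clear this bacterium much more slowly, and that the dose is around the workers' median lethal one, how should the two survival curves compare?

I start with what differs between these ants besides clearance. Gamergates are reproductive workers, so body size and dose per ant should be similar. They normally live longer, but with ordinary workers living for months, background mortality over eight days should be only a few percent.

Could the handling kill them unequally? I can't assume it cancels exactly, since gamergates have developed ovaries near the needle and nestmates treat them differently. Still, brief chilling and paint marking are routine, and 40 nl is well under 1% of the volume of an ant weighing tens of milligrams. To obscure a challenge that kills half the workers, handling would have to kill several extra ants in one group, which seems unlikely. A sterile LB sham in each group would confirm that.

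I also wonder whether gamergates might tolerate a given bacterial load better, since clearance and survival are different things. However, I estimate the inoculum at roughly 100,000 live cells, which can multiply at 25°C. Near the median lethal dose, modest differences in control of that growth should shift survival appreciably. Offsetting much slower clearance would take a large tolerance advantage, and nothing given establishes one.

I would therefore expect the gamergate curve to fall earlier and further, with most separation in the first few days. Workers should finish near 50% survival and gamergates below that, giving a colony-stratified hazard ratio above 1 for gamergates. The clearance assumption doesn't fix its size, but 30 per group should usually reveal a large gap, such as 50% against 15% survival.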